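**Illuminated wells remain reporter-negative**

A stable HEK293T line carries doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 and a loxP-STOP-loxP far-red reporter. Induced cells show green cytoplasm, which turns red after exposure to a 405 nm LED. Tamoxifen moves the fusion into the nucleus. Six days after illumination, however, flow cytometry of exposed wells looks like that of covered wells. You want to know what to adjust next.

**Likely cause:** Suspect the construct's layout before adding light or doxycycline. Photoconversion and nuclear entry can both occur without recombination. Flanked Cre needs two cleavages, so if each succeeds independently with probability p, only p² is freed. Missing N-terminal Cre residues may also matter, and the explanation remains unsettled.

**Remedy:**

1. Confirm that constitutive Cre switches the reporter.
2. Make the essential change by rebuilding as **Cre-PhoCl-ERT2-linker-ERT2**. Use full-length Cre with a free N-terminus and a glycine-serine linker of about seven residues. One cleavage now detaches both anchors. Do not settle for one ERT2, which leaks heavily.
3. Integrate it by transposon, or confirm that both repeats survive lentiviral delivery.
4. Sort low and high expressers by induced green fluorescence. Introduce the reporter afterwards, so this induction cannot switch it.
5. Titrate a 24-hour doxycycline pulse, beginning around 2-10 nM, and wash it out. Keep expression low, since dark recombination rises with it.
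6. Illuminate promptly, as the protein lasts only about a day. Begin with three 30-second pulses, four hours apart, at 405 nm and 0.5 mW/mm². Adjust exposure by imaging red conversion immediately, because it fades within minutes. Do not substitute two-photon light at 805-820 nm.
7. Measure switched fractions in untreated, light-only, doxycycline-only and doubly treated wells after five to six days. Next-day readings can hide leak.
8. Calculate (doubly treated − untreated)/(doxycycline-only − untreated). Choose the highest ratio that still supplies enough switched cells.
9. Blot nuclear and cytoplasmic fractions for Cre. Intact nuclear fusion near 137 kDa indicates leak, while a smaller nuclear band after light indicates release.

**Limits:** Expect some background, and retune for each reporter or tissue. This advice rests on limited evidence, mainly from HEK293T cells, and does not cover split Cre. The flanked layout might work under other expression conditions.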